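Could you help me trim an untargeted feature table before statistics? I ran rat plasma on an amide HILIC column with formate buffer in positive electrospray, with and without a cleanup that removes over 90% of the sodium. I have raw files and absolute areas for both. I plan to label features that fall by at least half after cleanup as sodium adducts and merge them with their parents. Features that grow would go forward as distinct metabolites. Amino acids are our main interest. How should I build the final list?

Change the sorting rule first, because real sodium adducts can grow after cleanup. Their area is roughly recovery × ionization efficiency × adduct fraction. Sodium strongly suppresses ionization, and relieving that can outweigh the lower adduct fraction. Your rule could count one amino acid as two metabolites.

1. Extract m/z 226.95, a sodium formate cluster, to locate the sodium band.
2. Group features by co-elution, peak shape and exact mass. The [M+Na]⁺ ion lies 21.982 above [M+H]⁺, and [M+2Na−H]⁺ lies 43.964 above it.
3. Expect the [M+2Na−H]⁺ areas of polar amino acids eluting after sodium to rise. Expect falls only for the earliest, least polar ones, such as leucine and phenylalanine, and possibly no change for valine.
4. Inspect the features that vanish, since the cleanup may simply have retained them. Cation exchangers can remove nearly all choline and thiamine.
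5. Carry one ion per compound into your statistics.

The pattern has limited support, and its explanation is unproven. Check it with a few amino acids confirmed by standards, comparing their absolute adduct areas between preparations.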